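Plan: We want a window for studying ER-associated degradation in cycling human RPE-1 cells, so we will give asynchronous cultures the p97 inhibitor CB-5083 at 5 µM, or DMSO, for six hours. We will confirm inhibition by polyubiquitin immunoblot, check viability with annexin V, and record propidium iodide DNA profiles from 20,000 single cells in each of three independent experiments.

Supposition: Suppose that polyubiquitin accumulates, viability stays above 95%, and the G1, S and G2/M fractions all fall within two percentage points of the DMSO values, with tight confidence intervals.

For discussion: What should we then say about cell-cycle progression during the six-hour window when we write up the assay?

A propidium iodide profile tells us how many cells occupy each phase, and we can infer an arrest from it when cells keep moving elsewhere and pile up at one block. That works well for a drug with a single point of action. But p97 extracts ubiquitinated proteins throughout the cycle, including during replication and mitosis, and the ER stress caused by inhibiting it can reduce translation and deplete cyclin D. At 5 µM, CB-5083 could plausibly slow G1, S and G2 together, leaving every fraction about where it began.

We might wonder whether six hours is simply too short to show anything. With an RPE-1 cycle of roughly a day or a little less, however, around a quarter of our cells should pass a given boundary in that time. A prompt, complete block at just one boundary should move the fractions by well over two points, so our result argues against that. The tight intervals also make noise an unlikely explanation, and accumulated polyubiquitin shows that the drug acted. High viability argues against selective death, but a stalled cell can be perfectly annexin negative.

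We are left with two very different possibilities, namely that the cells cycled normally or that they slowed across all phases. More events or replicates would not separate them. We can be sure of that ambiguity, and given how much depends on p97, broad slowing is a serious risk, though we have not demonstrated it. It matters because we could end up attributing degradation rates to cycling cells that had largely stopped.

We should write that six hours of CB-5083 caused polyubiquitin accumulation without appreciably changing viability or DNA content distribution, and that these measurements do not establish continued progression. Before describing the window as one in which cells cycle, we should add one EdU pulse and chase, labeling just before treatment. If labeled cells gain DNA and return to G1, and unlabeled cells enter S, at the same pace as in DMSO, we can make that claim.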